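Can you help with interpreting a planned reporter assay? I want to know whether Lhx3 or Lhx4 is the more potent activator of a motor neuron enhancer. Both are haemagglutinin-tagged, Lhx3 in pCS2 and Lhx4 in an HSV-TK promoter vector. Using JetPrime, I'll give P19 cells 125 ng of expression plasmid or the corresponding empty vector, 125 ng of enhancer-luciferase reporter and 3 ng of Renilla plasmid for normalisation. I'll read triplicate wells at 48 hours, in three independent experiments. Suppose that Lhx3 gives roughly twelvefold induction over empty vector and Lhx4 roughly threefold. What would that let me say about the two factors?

I'll go through what differs between the wells besides the factor. The cells, JetPrime and reporter are shared, and the small haemagglutinin tag should affect both proteins similarly if it sits at the same end. The backbones differ, though. pCS2 uses a strong CMV promoter, whereas HSV-TK is comparatively weak, so 125 ng of each will not give equal protein. My rough expectation is a severalfold to tenfold or greater excess of Lhx3, easily enough to explain a fourfold difference in induction. The matching empty vectors correct the baselines, and Renilla corrects for transfection, but neither corrects for protein dose.

I also wonder what else the CMV promoter does. It can compete for transcription machinery and shift Renilla output, but comparison with empty pCS2 should largely cancel that, so I consider it secondary.

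I could therefore say that both factors activate the enhancer in P19 cells, and that the Lhx3 construct gives more induction under these conditions. I could not say that Lhx3 is more potent, since Lhx4 might be equally or more active per molecule. To rank them, I would put both in the same vector with the same tag position and translation start context, titrate each plasmid at constant total DNA, and measure protein by anti-haemagglutinin blot in parallel wells. I would then compare induction at matched protein levels below saturation, adding the same amount of Isl1 to both if the enhancer works through the Isl1–Lhx complex.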